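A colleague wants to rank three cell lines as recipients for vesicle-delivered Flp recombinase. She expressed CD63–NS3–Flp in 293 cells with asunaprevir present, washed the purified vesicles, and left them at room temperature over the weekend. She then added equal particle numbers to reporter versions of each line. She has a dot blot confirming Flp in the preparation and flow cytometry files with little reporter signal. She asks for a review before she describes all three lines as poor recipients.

That verdict would blame the recipients for vesicles that probably held hardly any soluble Flp. A dot blot counts anchored and released protein alike. Fusion packaged under asunaprevir stays almost wholly intact after purification, and three days at room temperature or 37°C should not be expected to change that.

She should repeat production with the drug left out. NS3 seems to cut slowly enough that some Flp is sorted first and released afterward. She should collect at 48 hours, isolate cold and drop the weekend incubation.

Next she needs a western blot, with her old batch marking the fusion, roughly 60 kDa above free Flp, and an unanchored control showing passive loading. She should report free signal divided by free plus fusion signal, along with free Flp per particle. Proteinase K should destroy the free band only with detergent present. This behavior is documented only for Cre, so these checks matter.

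Only then should she rank the lines, also trying an endosomal escape enhancer such as chloroquine near 50 µM, with toxicity titrated for each.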